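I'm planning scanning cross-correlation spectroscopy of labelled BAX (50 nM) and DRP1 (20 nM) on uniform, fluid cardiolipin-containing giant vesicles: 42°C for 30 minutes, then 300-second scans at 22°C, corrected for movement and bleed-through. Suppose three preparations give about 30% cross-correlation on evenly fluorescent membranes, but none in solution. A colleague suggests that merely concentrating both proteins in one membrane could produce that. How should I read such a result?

During the 42°C incubation, BAX is heat-activated and inserts into the bilayer, while DRP1 binds cardiolipin. Cooling to 22°C slows both but does not readily release inserted BAX, so the scans should still see the membrane-bound state of interest.

Each protein now meets the other far more often than in solution. Cross-correlation, however, requires their fluctuations to coincide. Molecules that enter and leave the focus independently contribute no cross-correlation on average, however many share the membrane. Crowding can favour real binding, but fleeting collisions cannot approach 30%, because partners must travel together for the milliseconds or longer needed to cross the focus.

Unbound proteins could travel together in a shared lipid domain or bud, or fluctuate together as the vesicle moves. Producing 30% would require substantial shared fluctuations, which is unlikely with uniform, fluid, evenly fluorescent membranes and correction for movement and bleed-through.

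The result should therefore be read as membrane-dependent association of BAX and DRP1 in co-diffusing complexes, which shared location alone does not explain. It applies to heat-activated BAX and does not establish affinity or stoichiometry. Nor is 30% an exact bound fraction, since labelling efficiency, focal overlap and oligomer size all affect the amplitude.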